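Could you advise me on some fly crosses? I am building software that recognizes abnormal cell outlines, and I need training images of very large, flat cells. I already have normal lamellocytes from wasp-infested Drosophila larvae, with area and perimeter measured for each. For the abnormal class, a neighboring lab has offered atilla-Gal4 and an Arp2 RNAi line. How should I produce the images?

Pairing a marker driver with a familiar actin target is customary, but here it would fill your abnormal class with normal-looking cells. Lamellocytes keep their shape after Arp2/3 or WAVE knockdown, and atilla-Gal4 is comparatively weak.

Order Tep4-Gal4 (Bloomington 76750). Despite its progenitor reputation, it drives more strongly in lamellocytes. Cross it to frl, Rac2 or Cdc42 RNAi for stellate examples and to luciferase RNAi for matched normal ones. Before labeling images, stain the frl sample for Frl, which should fade from lamellocytes and remain in nearby plasmatocytes.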